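Methanol with a little ammonia recovers pure alcohol markers almost completely from an aminopropyl cartridge. Use it on markers from newborn stool, however, and it also releases material that interferes with their measurement, which the pure standards could never have revealed.

Similarly, crude compounds screened for protein binding often contain hydroxylamine, added to destroy spare reagent. It can wipe out some proteins' mass spectra, possibly by destabilising them. Both measurements are spoiled by something that travels in with the sample.

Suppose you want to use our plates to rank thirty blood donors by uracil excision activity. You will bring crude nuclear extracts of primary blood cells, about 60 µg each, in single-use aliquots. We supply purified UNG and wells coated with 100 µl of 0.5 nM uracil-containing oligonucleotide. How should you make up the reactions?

Your material is likewise unrefined, so any inhibitory passengers increase with every microgram, unnoticed by the calibrator. In place of stool residues or hydroxylamine, you have DNA-binding proteins, which probably keep the glycosylase off its substrate. Cultured-cell extract in simple buffer gives little activity, and still less above some 0.5 µg per well. Your threshold may differ, but proficient donors could be ranked as deficient.

These proteins are native to the extract, so you can't just omit them as you could hydroxylamine. Instead, make up every reaction, standards too, with 100 mM NaCl and 1 µg/ml herring sperm DNA as a decoy. With it, expect blood-cell activity to be proportional to extract up to 10 µg. Verify this by diluting a few donors' extracts, then assay everyone at one load within that range, away from the standard curve's plateau.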